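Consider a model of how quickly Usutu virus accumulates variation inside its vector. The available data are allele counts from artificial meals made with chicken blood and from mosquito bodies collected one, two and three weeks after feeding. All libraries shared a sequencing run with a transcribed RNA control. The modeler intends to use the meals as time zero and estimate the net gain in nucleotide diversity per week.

Time zero is the only point measured directly from blood, so its error background may differ from the rest. Blood may oxidize guanine, which templates adenine during reverse transcription and is ultimately read as T. The resulting cDNA is ordinary DNA, so quality, mate-overlap and strand filters can miss the error.

Per-site diversity is approximately 1 − Σp², where p is each allele's frequency. If a fraction e of reads is altered at an otherwise invariant G site, its apparent diversity becomes

1 − (1 − e)² − e² = 2e(1 − e) ≈ 2e.

If G makes up a fraction g of the genome, mean diversity rises by about 2ge. The gain measured from that baseline over t weeks is therefore too low by about 2ge/t, which can conceal real diversification. Because the added term belongs to one substitution type, it can be detected as follows.

1. Call each sample separately at matched depth, preserving rare variants. Estimate background from the RNA control, remembering that it cannot report damage in blood.

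2. Count variants for all twelve types in genome orientation, leaving G>U and C>A distinct. Compute rate(X>Y) = Y bases at consensus X sites / total depth at those sites.

3. Make the central comparison among meal batches, bodies and any blood-free stock, and map the calls by type. Damage predicts rare, dispersed G>U enriched only in meals. A universal excess suggests a shared source, while similar spectra need no correction.

4. For affected meals, take time zero from an unaffected same-stock meal or the stock. Lacking both, drop G>U within the affected frequency range at every time point, and record those calls as uncertain.

5. Recompute all diversity measures, including those from raw counts, with and without G>U. See whether same-stock meals move closer together and differences from bodies persist, then refit the weekly gain.

The algebra assumes a mechanism that has not been tested directly, and supporting observations are few. Filter only if step 3 warrants it.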